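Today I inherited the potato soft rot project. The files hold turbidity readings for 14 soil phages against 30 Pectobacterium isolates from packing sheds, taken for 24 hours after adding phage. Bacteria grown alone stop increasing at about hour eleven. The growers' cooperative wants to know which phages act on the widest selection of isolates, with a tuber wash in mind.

My instinct is to stop scoring at hour eleven, but a phage that lyses afterwards would then look useless, however many isolates it attacks. Certain Pseudomonas jumbo phages behave that way. I don't know whether ours do, so I will compare calls under both windows. For the ranking, I will divide each infected curve's area over the full 0–24 hours by its own control's area and count ratios under 0.8, checking that controls vary less than that. I will list speed separately, as the time the running area ratio first passes below 0.8.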